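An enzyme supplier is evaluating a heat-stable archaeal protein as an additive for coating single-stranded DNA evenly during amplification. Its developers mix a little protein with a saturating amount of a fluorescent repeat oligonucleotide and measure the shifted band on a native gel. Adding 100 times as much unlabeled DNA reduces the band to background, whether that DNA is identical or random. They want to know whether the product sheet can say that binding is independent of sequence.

The band counts protein molecules occupied by probe. Let probe and competitor have concentrations L and xL, and dissociation constants K and rK. With protein scarce, its free, probe-bound and competitor-bound states have weights 1, L/K and xL/(rK). Saturating probe makes the first negligible, so the surviving signal is

f ≈ (L/K)/[L/K + xL/(rK)] = 1/(1 + x/r).

At x = 100, raising r from 1 to 10 moves f only from 0.01 to 0.09, a change easily lost in background. Furthermore, the expression has no term for the complementary strand. Its affinity could be enormously higher without altering the gel.

Each candidate therefore needs its own measurement. For one DNA exposed to protein concentration P, mass action gives occupancy P/(Kd + P). Surface plasmon resonance responds to bound mass, so at equilibrium R = Rmax × P/(Kd + P).

Fit this curve for both individual strands, the duplex and composition-matched scrambles, all of equal length and loaded at equal, low density. Vary repeat count, and bracket each Kd with the protein series. Because repeats provide multiple sites, compare the constants as apparent values. Ratios near one would support the claim, but only among the sequences tested.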